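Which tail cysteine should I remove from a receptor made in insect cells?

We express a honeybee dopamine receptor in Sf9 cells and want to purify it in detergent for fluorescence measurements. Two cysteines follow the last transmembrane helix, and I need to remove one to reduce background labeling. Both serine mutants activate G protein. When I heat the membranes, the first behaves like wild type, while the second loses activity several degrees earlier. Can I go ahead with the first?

You heated membranes, but your experiment is in detergent, and either cysteine could carry palmitate. Losing that lipid can be harmless in a bilayer yet badly destabilize the purified receptor. Meanwhile, a mutant that melts early in membranes can purify almost as stable as wild type.

Purify a little of both mutants and wild type into your final detergent, matching ligand and cholesteryl hemisuccinate concentrations. Heat them near 40–42 °C, adjusting until wild type decays measurably, and move timed aliquots onto ice. Assay G protein activation, subtract background, and divide each value by its value at time zero. Take the mutant that retains more, even if the membranes disagree.

Also locate the palmitate by tandem mass spectrometry of all three proteins. Skip reduction and alkylation, since reductants can cleave the thioester, digest with trypsin or chymotrypsin, and search for 238.23 Da added to cysteine. Aim to keep that residue, remembering that a missing signal does not prove absence.

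The evidence for reversal comes from one mammalian receptor, so let these three preparations tell you whether yours does the same.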